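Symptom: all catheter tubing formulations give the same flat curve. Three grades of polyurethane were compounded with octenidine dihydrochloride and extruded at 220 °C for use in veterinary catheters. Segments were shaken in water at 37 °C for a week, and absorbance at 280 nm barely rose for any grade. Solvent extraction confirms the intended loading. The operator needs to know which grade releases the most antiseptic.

Reporting that all three grades trap the drug could blame the polymer for a limit set by the water. Extrusion this hot can leave octenidine sparingly soluble yet still antimicrobial, so even tubing capable of releasing most of its load may release almost nothing.

Remedy: repeat the test in 2 wt% Tween 20 (20 g plus 980 g water). First give some drug the extruder's temperature and residence time, then measure that powder's solubility in the medium at 37 °C. Use a volume of at least 3 × drug load / heated-drug solubility.

Shake segments at 37 °C for a week, with water and culture medium alongside. Read at 280 nm using standards and drug-free tubing in each medium, correct for withdrawn samples, and extract the spent segments.

If release rises sharply in Tween, water was limiting. If it stays low and the drug is recoverable, that grade retains it.

Evidence for this effect is limited and comes from other polymers, so compare heated and unheated powder solubility yourself. Tween probably overstates delivery in an animal.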